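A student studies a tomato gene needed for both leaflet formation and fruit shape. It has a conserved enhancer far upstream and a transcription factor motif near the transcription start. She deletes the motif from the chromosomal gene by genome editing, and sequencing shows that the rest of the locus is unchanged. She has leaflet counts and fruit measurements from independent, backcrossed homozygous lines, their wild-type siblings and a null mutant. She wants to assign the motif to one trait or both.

Question 1. When can the design of such an experiment exaggerate a motif's role?

This happens when the motif is tested in a rescue transgene whose enhancer has been pared down to around its conserved core. The construct may be barely sufficient, so the mutation abolishes a process that a longer fragment would sustain. The remedy there is to retest with several kilobases of native flanks.

Question 2. Does this student need that retest?

No, she does not. She changed the motif on the chromosome, where the enhancer retains all its surrounding DNA. No fragment was cloned or shortened, so trimming cannot explain any defect she sees.

Question 3. How should she interpret her measurements?

She should make the usual comparison of edited lines with wild-type siblings, one trait at a time, using the null as the reference for complete loss of function. A consistent defect as severe as the null means that the motif is required for that trait. An intermediate defect means that it contributes. If both traits are affected across independent lines, she can report a role in both.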